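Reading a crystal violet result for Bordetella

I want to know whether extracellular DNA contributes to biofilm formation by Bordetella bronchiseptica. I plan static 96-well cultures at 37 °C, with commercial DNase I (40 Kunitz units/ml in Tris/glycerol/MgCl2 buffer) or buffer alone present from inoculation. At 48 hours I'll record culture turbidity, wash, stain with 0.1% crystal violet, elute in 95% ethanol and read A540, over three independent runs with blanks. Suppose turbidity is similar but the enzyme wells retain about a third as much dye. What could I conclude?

Crystal violet binds cells and matrix that remain on the plastic after washing, so the eluted dye is an approximate measure of attached biomass. Turbidity gives a separate indication of growth. DNase I cuts accessible DNA but does not enter intact bacteria, so it acts on DNA outside the cells. Similar turbidity with much less dye therefore means that the bacteria grew but built less adherent biofilm, and the buffer wells account for the glycerol and magnesium.

Could something else in the enzyme preparation be responsible? The plausible candidate is a protease acting on surface adhesins. However, 40 Kunitz units/ml is roughly 10–20 µg/ml of purified enzyme, so an impurity at 0.1% would be only about 10–20 ng/ml. That trace would have to remove two thirds of the biofilm while growing cells continually replaced their surface proteins. This would be a more serious possibility with a crude pancreatic preparation, but it is unlikely with ordinary purified DNase I, whose intended activity is present in abundance. A toxic impurity would also be expected to lower turbidity.

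You could reasonably conclude that extracellular DNA contributes substantially to B. bronchiseptica biofilm formation under these conditions, with its digestion reducing retained stain by about two thirds at 48 hours. Because the enzyme was present from inoculation, the result covers formation as a whole, and DNA could be helping initial attachment, later cohesion or both.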